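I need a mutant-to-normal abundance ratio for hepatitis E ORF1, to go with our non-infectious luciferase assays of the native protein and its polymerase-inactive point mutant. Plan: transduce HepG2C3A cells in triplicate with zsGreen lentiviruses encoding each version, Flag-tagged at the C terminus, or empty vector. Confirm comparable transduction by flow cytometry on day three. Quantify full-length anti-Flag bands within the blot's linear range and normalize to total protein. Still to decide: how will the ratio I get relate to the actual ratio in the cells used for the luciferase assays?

If the ratio proved wrong despite matched zsGreen, linear bands and even loading, the unseen step would be the substitution of tagged proteins for native ones. The polymerase domain lies at the C terminus of ORF1, so Flag could plausibly affect its folding or activity.

The measurement, however, concerns relative abundance. Both versions carry the same tag in the same position, so a shared effect on expression, turnover or detection cancels. Even a loss of activity need not alter the ratio. A substantial error would require the tag to stabilize or destabilize one version selectively, or to mask a stability difference caused by the mutation. For an eight-residue tag and a single catalytic substitution in a protein of about 1,700 residues, that is possible but unlikely.

The blot also uses separately transduced cultures, whose vector dose could differ from that in the assay cells. This would matter if one pair were matched and the other were not. Comparing zsGreen intensity as well as the percentage of positive cells in both pairs, at similar times after transduction, should keep this error small.

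The measured ratio should therefore be a good estimate of the mutant-to-normal ratio of full-length, lentivirally expressed ORF1 in the luciferase cells, within ordinary blot precision and with no expected bias in either direction. It can be reported as measured on Flag-tagged counterparts, and a value near one would argue against poor expression as the cause of the mutant's inactivity.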